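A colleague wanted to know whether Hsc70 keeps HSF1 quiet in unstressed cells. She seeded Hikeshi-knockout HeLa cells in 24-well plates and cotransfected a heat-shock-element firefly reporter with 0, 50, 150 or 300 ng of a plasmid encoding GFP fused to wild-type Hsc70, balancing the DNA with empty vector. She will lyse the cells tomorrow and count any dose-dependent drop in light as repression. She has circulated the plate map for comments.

Add a series in which Hsc70 carries a classical nuclear localization signal (NLS), and make that the test of repression. These cells lack Hsc70's import carrier, and extra expression does not replace it. An NLS lets importin-α/β deliver the chaperone to HSF1, which is mostly nuclear.

Expect the existing wells to get brighter with added Hsc70. Light is roughly proportional to luciferase synthesis rate multiplied by active enzyme lifetime. Her fusion will sit mainly in the cytoplasm with firefly luciferase, an unstable client whose lifetime it may extend. Evidence for the rise is limited to one cell type, and that explanation is untested, so she should check both.

She should titrate NLS-tagged, untargeted and export-tagged fusions side by side and image their locations. At each dose, she should divide the reporter signal by that of the same firefly enzyme expressed constitutively in parallel wells. Restoring Hikeshi provides an independent rescue. She can claim repression when light falls together with HSPA1A and DNAJB1 transcripts. A brighter plate tomorrow would not rule it out.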